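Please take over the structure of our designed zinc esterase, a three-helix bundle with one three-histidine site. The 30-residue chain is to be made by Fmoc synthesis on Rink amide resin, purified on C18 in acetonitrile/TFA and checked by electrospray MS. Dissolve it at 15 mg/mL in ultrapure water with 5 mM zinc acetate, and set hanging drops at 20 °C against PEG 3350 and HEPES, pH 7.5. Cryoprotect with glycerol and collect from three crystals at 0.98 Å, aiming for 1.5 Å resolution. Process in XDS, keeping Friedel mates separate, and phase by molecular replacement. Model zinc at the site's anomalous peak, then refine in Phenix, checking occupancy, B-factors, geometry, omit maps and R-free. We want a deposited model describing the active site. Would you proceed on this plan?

The central question is whether the atom modelled between the histidines will really be zinc, bound as it would be in the working esterase. A 30-residue chain weighs roughly 3.3 kDa, making the stock about 4.5 mM in peptide, or 1.5 mM in three-chain bundles. Zinc at 5 mM therefore provides roughly three equivalents per site. Some may bind surface carboxylates or crystal contacts, but starvation of the designed site is unlikely, and additional ions should appear in the anomalous map.

Purification leaves trifluoroacetate counterions and may make the unbuffered stock acidic enough to protonate the histidines. Crystals grow after mixing with HEPES at pH 7.5, however, and ordinary screening concentrations should overcome that acidity. Neither HEPES nor PEG competes strongly for zinc. Glycerol cryoprotection could dilute free metal, but a brief exposure is unlikely to empty a three-histidine site, and occupancy is being checked.

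An anomalous peak at 0.98 Å does not uniquely identify zinc, since nickel and copper also scatter anomalously there. That would matter if another metal had a plausible way in. Here the peptide is synthetic, never meets a metal-affinity column, is purified in acid and is dissolved in ultrapure water with millimolar zinc. Trace contaminants could hardly fill millimolar sites, so measurements across the absorption edge would add little. The wavelength lies on the high-energy side of the zinc edge and should give a useful signal, while zinc itself resists photoreduction.

Acetate, water or another solution component could occupy the remaining coordination position. At the intended resolution, omit maps and geometry should usually distinguish these, or reveal where the density is ambiguous. Molecular replacement can misplace the register of a helical bundle, but the anomalous peak, side-chain density and R-free provide checks on that.

The work should go ahead as planned. Obtaining well-diffracting crystals remains uncertain, but if they form, the risk of a misleading active-site model appears low, and confidence in the zinc assignment would be high.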